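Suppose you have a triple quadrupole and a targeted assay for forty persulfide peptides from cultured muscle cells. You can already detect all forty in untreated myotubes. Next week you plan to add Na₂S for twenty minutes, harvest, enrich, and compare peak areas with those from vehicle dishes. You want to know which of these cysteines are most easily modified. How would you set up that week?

A quick dose of sulfide salt can leave site measurements flat even where polysulfide, or hours of a slow donor, would raise most of them. Changing instruments doesn't change that, so you could wrongly dismiss forty susceptible cysteines. Start small, with vehicle, your sulfide pulse, and half an hour of 200 micromolar sodium tetrasulfide. If only tetrasulfide works, map susceptibility with it. If nothing works, inspect your assay. Now, some labs do see total persulfidation climb after one to twenty-four hours of sulfide in other cells. We don't know why outcomes differ, so test your myotubes.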